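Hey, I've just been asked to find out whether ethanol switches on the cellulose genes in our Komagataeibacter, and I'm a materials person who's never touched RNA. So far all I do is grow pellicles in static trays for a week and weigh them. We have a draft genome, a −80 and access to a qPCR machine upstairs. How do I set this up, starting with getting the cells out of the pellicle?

Free the cells by grinding the pellicle frozen, since digesting it with cellulase gives expression time to change. Grow four independent cultures each with and without 1% ethanol per harvest, and harvest on days two, three and four, while pellicles are thin. Blot briefly, freeze in liquid nitrogen and store at −80. Grind about 100 mg under liquid nitrogen, add 1 mL TRIzol in a fume hood, and spin out the cellulose.

Finish with a compatible RNA column kit and DNase, using gloves and RNase-free tubes. Look for an A260/280 near 2.0, then convert about 500 ng to cDNA with random primers. Practice on spare pellicles, ideally with someone from upstairs. If yields stay poor, shaken cultures grown with cellulase are easier, though less like your trays.

Use Primer-BLAST and your genome to design 100 to 150 bp products for bcsA, bcsB, bcsC, bcsD, their neighbors cmcAx, ccpAx and bglAx, and two candidate reference genes, such as gyrB and rpoD. Even genes in one operon can respond differently, so report each separately and limit conclusions to those you measured. There are often several bcs operons, so make the primers copy-specific. Check for 90 to 110% efficiency on a dilution series, include controls without template and without reverse transcriptase, and calculate fold changes by the delta-delta Cq method.

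Keep measuring dry weight and pH in parallel trays at each harvest. Ethanol can boost cellulose through energy metabolism, so heavier pellicles with unchanged expression across these genes would be a real answer.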